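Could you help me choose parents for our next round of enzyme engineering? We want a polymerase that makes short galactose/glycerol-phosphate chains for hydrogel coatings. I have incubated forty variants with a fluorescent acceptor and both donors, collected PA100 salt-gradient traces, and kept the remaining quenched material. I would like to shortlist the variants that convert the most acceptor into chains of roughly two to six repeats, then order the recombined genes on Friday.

Most people would rank the variants by peak area just after the acceptor. That could discard your best parents. Adding galactose reduces retention, adding glycerol-phosphate increases it, and chains carrying five or more new repeats can stay almost where the acceptor elutes. Your ranking would favor enzymes making longer chains than you want.

Build the shortlist from a gel before ordering anything.

First, make standards in your target range by alternating single transfers with mutants that have one working transferase domain, filtering out enzyme between steps. Check their separation on 25% polyacrylamide, because neighboring lengths may not resolve.

Next, mix your saved samples 1:1 with 2 M sucrose. Run them beside the standards, unreacted acceptor, and wild-type, no-enzyme, no-acceptor and single-donor controls. Scan for fluorescence before staining with Alcian blue and silver, which can miss very short products.

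Finally, favor variants that deplete the acceptor band and give acceptor-dependent products alongside your target standards. Use your existing traces to flag variants that also make unwanted long polymer.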